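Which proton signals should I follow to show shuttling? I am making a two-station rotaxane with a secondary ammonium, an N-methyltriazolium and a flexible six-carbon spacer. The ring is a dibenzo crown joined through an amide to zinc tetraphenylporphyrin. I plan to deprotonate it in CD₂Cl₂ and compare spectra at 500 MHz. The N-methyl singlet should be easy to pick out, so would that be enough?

The changes in these spectra come from loss of the ammonium charge, relocation of the crown's hydrogen bonds, and the magnetic influence of nearby aromatic rings. Your methyl is sensitive to what the crown carries. A plain dibenzo crown shifts it upfield on arrival, but with your porphyrin crown it goes downfield on deprotonation, by something like 0.6 ppm. Judged by the familiar rule, a good sample would look faulty.

Follow the protons governed mostly by charge and hydrogen bonding. Expect the triazolium C–H to gain about 1.5 ppm, the CH₂ attached to the triazolium to gain about 0.7 ppm, and the CH₂ groups around the ammonium to lose about 1.2 ppm. The porphyrin leaves this pattern intact, although the link to ring position rests on the shift assignments alone.

Take one spectrum before base, one after, and one after adding acid again. Hold off on any claim if those signals disagree or stay displaced. When all three shift as expected and roughly recover, report reversible shuttling.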